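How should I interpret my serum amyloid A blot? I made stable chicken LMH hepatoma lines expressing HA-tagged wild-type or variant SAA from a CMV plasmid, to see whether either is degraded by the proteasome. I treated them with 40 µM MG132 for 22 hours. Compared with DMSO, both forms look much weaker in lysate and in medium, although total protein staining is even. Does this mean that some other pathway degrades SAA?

Measure the SAA transcript before drawing any conclusion about pathways. CMV does not shield mRNA from MG132. A long, strong treatment can lower it enough that protein drops severalfold in both compartments, whether or not the proteasome normally degrades it.

The steady-state cellular amount is about t × m / (d + s), with m for mRNA and t, d and s for the translation, degradation and secretion rate constants. When s dominates, eliminating d barely compensates for a falling m.

Start with RT-qPCR on every blotted condition. Digest with DNase and run controls without reverse transcriptase, or construct DNA may masquerade as transcript. Check that reference Cts stay constant with equal RNA input. Subtract reference Ct from SAA Ct, subtract the DMSO value from the treated value, and calculate 2^(−ΔΔCt).

Next, find a gentler exposure within roughly 1–10 µM and 2–8 hours, using matched vehicle. You want the least treatment that raises polyubiquitin while leaving viability and SAA mRNA intact. If secreted SAA becomes hard to see, improve detection before adding hours.

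Quantify the insoluble pellet along with lysate and medium, because SAA may have aggregated. Then set the protein fold change beside the mRNA fold change. If both fell, the blot is inconclusive and a short chase is needed. Repeat that with epoxomicin, since slower disappearance with both drugs in viable cells supports proteasomal turnover.

Also put an unrelated reporter in the same vector. If its mRNA declines, suspect the promoter or a general disturbance. Don't invoke NF-κB just because it regulates native SAA. Test that through IκBα and nuclear p65, as NF-κB mRNA does not report activity.

The evidence behind this advice is slim, the mechanism is unsettled, and toxicity may contribute. MG132 even boosts CMV expression in some systems, so your own RNA measurements must decide.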